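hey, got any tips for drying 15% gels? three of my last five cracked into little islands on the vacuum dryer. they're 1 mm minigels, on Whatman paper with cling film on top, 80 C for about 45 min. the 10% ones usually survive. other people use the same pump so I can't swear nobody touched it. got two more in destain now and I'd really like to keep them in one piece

Most likely they're losing vacuum before they're dry. A 1 mm 15% gel often needs longer than 45 minutes, and it shatters if someone opens the line or you lift the cover while it's damp.

For the two in destain:

1. Soak them for 30 to 60 minutes in 20% ethanol with 3% glycerol. Much more glycerol leaves them tacky.
2. Trim off the stacker and any nicked edges, where cracks start. Lay them on two sheets of wet Whatman and smooth out every bubble under the film.
3. Empty the trap, check that the cover pulls down tight, and put a note on the pump.
4. Dry at 60 to 65 C for about two hours. A patch that feels cooler than its surroundings is still wet.
5. Turn off the heat, let them cool under vacuum for 15 minutes, and lift the cover before stopping the pump.

Scan both first, and dry one at a time. If you can't get the pump to yourself, clamp them between wet cellophane sheets after the same soak and air dry for a day or two, which is the safer route anyway. Next time, 0.75 mm gels will crack less.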